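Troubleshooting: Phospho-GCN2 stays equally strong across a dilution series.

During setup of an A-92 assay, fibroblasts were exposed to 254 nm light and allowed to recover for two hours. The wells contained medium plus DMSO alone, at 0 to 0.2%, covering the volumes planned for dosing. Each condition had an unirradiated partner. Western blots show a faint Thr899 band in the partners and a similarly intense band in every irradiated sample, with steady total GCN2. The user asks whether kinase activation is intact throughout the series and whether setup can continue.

Accept the strong bands as evidence that GCN2 activation is intact, and continue once the routine checks below are complete. A flat response is the desired outcome of a solvent tolerance test.

An unchanged Thr899 signal becomes ambiguous when A-92 is actually present. The inhibitor can prevent GCN2 from phosphorylating eIF2α at concentrations that barely affect self-phosphorylation, so an effective dose may look like a failure. These wells contained only DMSO. There was no inhibitor to separate the two activities, and the band has its usual meaning.

1. Verify that the exposure is within the detector's linear range. Saturated bands can look identical even when the samples differ.

2. Subtract local background and divide the Thr899 signal by total GCN2 for each sample. Check transfer and loading with a total protein stain or a loading control.

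3. Compare each irradiated sample with its unirradiated partner. A clear increase shows that the light activated the kinase at that solvent level.

4. Compare the DMSO samples with the solvent-free samples. Both basal and induced ratios should agree within normal replicate variation, and the cells should look equally healthy.

5. Confirm the pattern with another passage of cells. Choose a tolerated DMSO percentage that can deliver the highest planned drug dose, and hold it constant in all later wells.

6. Record the UV dose, cell density and recovery time so that the next experiment uses the same conditions.

Nothing in this result calls for a new antibody lot or a change in irradiation. Once the compound is introduced, judge it by phospho-eIF2α (Ser51) relative to total eIF2α, taking the smallest dose that blocks induction and leaves unirradiated cells at or below baseline. Not every laboratory finds that Thr899 persists under A-92, so check the two signals side by side in these fibroblasts at that stage.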